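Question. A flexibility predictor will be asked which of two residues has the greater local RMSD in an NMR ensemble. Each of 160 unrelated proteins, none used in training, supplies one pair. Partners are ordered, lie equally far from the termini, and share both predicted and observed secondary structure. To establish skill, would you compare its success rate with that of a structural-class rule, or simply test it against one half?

Model answer. Beating chance can mislead when the items belong to broad types with different averages, because recognising the type is enough to succeed. Across a whole protein, loops tend to vary most, so a predictor ordinarily has to beat the rule coil > strand > helix before it is credited with anything finer.

That shortcut requires the compared residues to differ in class. Here the partners are matched, which is a standard way of removing a confounder. The rule would tie on every pair, and breaking its ties at random would give an expected success rate of one half. Running it adds only noise.

Take the second option. Count the correct calls, apply an exact binomial test against 0.5, and report the proportion with its confidence interval.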